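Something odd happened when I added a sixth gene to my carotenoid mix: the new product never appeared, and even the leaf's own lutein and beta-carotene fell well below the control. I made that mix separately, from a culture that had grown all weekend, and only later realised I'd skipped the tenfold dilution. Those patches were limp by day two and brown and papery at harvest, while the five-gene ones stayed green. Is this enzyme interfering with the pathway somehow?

Probably not. The likeliest explanation is that ten times too much Agrobacterium, from an overgrown culture, killed the patches. Tissue that is limp by day two has little chance to make product, and its own carotenoids break down as it dies, so this run can't tell you what the enzyme does.

1. Grow all six strains overnight from fresh colonies. Resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, using your usual density or about OD 0.1 per strain.

2. Make one five-gene master mix and split it, adding the sixth strain to one half and empty vector to the other.

3. Infiltrate both on the same leaves of at least four plants, alongside the sixth strain alone. An empty vector patch at the mistaken density will show whether bacterial load is enough to cause the damage.

4. Check daily and harvest around day four or five, extracting only living tissue, cold and in dim light.

If the six-gene patches stay green with normal lutein, the inoculum was the problem. Should the product still be missing, confirm expression and precursor supply, and saponify an aliquot if the product could be esterified and tolerates alkali.

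Only if damage returns at the correct density would I suspect the gene itself. In that case, lower its strain to OD 0.02 and harvest earlier, or use an inducible promoter.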